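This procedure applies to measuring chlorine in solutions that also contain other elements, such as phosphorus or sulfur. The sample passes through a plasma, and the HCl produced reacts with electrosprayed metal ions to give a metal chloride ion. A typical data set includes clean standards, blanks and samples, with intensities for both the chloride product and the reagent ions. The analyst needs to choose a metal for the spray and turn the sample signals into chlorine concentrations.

The chloride signal comes from every metal ion that can react with HCl, including ions created by the matrix. Phosphoric acid turns lead reagent ions into PbH₂PO₄⁺, which probably remains reactive. Expect reagent depletion to overstate the chlorine signal loss about threefold in that case, so dividing by the original reagent ions gives high results.

1. Shortlist multiply charged metals whose first aqueous chloride formation constant has log K above 1 and exceeds the nitrate value, because solution affinities are a useful guide to gas-phase selectivity. Check nitrite too, since the plasma makes HNO₂. Exclude strongly hydrolyzing metals, which supply few reagent ions.

2. Compare sensitivity and reactivity, which is sensitivity divided by total reagent intensity, including hydrates. This separates efficient reaction from abundant ion supply. Lead is a good first candidate.

3. Hold chlorine constant while increasing the matrix. Record S, the chlorine response relative to a clean standard, and f, the fraction of original reagent ions left. This step matters most, because f alone cannot tell you S. Scan widely to find new metal-containing ions.

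4. Fit S ≈ f + α(1 − f) if you need rough interpolation. Here α represents the apparent relative reactivity of the converted ions. The formula is unvalidated, so refit it for each setup and matrix.

5. Divide the blank-corrected apparent concentration by the measured S, and verify the result by spiking real samples. Watch the blanks, because chloride in the lead electrolyte can worsen detection limits.

Expect lead to lose about a tenth of its response near 500 µmol/L phosphorus. Unselective metals such as barium can suffer much more. The evidence is limited to model compounds, and the reaction of PbH₂PO₄⁺ is inferred, so repeat steps 3 and 5 for higher phosphorus levels or complex samples.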